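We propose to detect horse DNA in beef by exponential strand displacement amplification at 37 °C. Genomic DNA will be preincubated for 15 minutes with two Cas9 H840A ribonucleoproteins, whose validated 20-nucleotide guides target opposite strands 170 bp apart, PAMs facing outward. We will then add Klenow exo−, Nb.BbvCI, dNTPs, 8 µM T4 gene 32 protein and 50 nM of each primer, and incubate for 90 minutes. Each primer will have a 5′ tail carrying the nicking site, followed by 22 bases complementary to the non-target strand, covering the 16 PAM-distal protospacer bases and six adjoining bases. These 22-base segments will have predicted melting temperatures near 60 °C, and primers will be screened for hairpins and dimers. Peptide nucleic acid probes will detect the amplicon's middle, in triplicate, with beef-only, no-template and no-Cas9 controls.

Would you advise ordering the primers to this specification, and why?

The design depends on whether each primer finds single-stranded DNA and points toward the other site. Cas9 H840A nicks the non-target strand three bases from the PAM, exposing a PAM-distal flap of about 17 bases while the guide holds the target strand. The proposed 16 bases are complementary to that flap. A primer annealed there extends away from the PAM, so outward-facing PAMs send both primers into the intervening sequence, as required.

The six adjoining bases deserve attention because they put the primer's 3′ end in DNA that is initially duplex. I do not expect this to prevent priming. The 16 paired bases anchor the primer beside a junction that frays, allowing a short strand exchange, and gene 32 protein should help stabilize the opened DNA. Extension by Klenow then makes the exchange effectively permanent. Now follow that polymerase across the 170 bp interval. Can it copy the site that the second primer needs? Sixteen of those 22 template bases are paired with the other guide inside Cas9, which usually remains bound after cutting. I would not count on Klenow pushing it off. If copying stops at that obstacle, the first displaced strands will offer the second primer at most the six bases lying between the obstacle and the rest of the amplicon.

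So short a match should barely anneal at 37 °C, especially in 8 µM gene 32 protein. There is thus a real risk that both primers initiate correctly yet never amplify exponentially, leaving samples that contain horse DNA looking as negative as the controls.

I would redesign before ordering. Each primer should keep its nicking tail and flap-binding segment, then continue far enough past the protospacer for the added stretch to prime on its own. I would aim for about 55 to 60 °C for that stretch alone, and recheck the finished sequences for hairpins and dimers.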